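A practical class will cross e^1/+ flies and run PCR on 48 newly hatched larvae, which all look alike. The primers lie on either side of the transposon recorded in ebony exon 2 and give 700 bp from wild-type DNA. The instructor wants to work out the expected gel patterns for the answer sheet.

Each chromosome contributes a band set by its actual primer spacing. Despite its annotation, e^1 can give roughly 700 bp too. All genotypes then look wild type, making 1/4 + 1/2 = 3/4 of calls wrong. Laboratories disagree, so test your dark homozygous adults first.

If they give that band, use e^11, which lacks detectable Ebony protein despite elevated mRNA. Locate its roughly 500 bp deletion and flank it. Wild type then gives L, mutants give about L − 500, and heterozygotes give both, which you should confirm on known carriers.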